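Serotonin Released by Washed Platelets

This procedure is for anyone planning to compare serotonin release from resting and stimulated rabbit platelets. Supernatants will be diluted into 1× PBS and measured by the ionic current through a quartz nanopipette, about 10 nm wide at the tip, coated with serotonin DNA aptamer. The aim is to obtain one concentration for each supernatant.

1. Sweep from −0.5 to +0.5 V, pipette versus bath, in several blanks. This establishes the drift at each polarity.
2. Repeat with ascending serotonin standards, beginning very dilute, because the working range must be found by measurement.
3. Inspect +0.5 V first. In PBS, this sensor responds on the branch carrying less current. The stronger current at negative bias is tempting, but it can stay level in a good tip and is no ground for rejection.
4. Confirm that the current climbs. Serotonin raises its sensor's current, although equally charged dopamine lowers that of a dopamine sensor, so charge is no guide.
5. Plot (standard current − blank current)/blank current against log concentration. Dividing by the blank expresses the change relative to that tip's own baseline.
6. Run spiked, diluted supernatant on both the sensor and a scrambled-sequence tip. This checks that the behavior known in PBS carries over to platelet samples.
7. Once only the aptamer tip responds beyond drift, dilute the unknowns into its working range, read them at +0.5 V, and multiply each concentration by its dilution factor.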